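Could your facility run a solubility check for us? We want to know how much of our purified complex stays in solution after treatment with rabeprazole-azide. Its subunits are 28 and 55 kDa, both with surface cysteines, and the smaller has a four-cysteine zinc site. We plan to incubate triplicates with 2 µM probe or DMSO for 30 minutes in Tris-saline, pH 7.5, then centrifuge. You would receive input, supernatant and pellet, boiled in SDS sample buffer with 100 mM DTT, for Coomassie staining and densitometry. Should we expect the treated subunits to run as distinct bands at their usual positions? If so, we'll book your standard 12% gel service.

Rabeprazole can rearrange into a species that reacts with cysteine thiols. Activation is usually associated with acid, but pH 7.5 does not guarantee inactivity, particularly beside a cysteine-bound zinc. The probe could therefore modify either subunit, displace the zinc or promote disulfides between subunits. Any of these might precipitate the complex, which is what you are trying to measure.

Bands at the usual positions would not show that the protein had escaped modification, because the expected adducts are disulfides, and boiling in 100 mM DTT removes them. That would matter if you wanted to detect labelling through the azide. Here the centrifuge has already separated soluble from insoluble material before reduction, so reversing the chemistry cannot move protein between fractions. Precipitation caused by solvent or handling would appear in the DMSO samples too.

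Missing, smeared or shifted bands could mimic a loss of solubility if cross-linked material survived sample preparation. Your buffer should prevent this, since DTT breaks the disulfides while hot SDS unfolds the zinc site and disperses noncovalent aggregates. Any adduct that resisted reduction would add only about 0.4 kDa, and even several would neither confuse a 28 kDa band with a 55 kDa band or appreciably alter Coomassie staining. Protein lost to tube walls could also deplete the supernatant, but comparing supernatant plus pellet with input will reveal a substantial shortfall.

You should expect two distinct bands at or very near their usual positions, both well within the resolving range. Go ahead and book the standard 12% gel service.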